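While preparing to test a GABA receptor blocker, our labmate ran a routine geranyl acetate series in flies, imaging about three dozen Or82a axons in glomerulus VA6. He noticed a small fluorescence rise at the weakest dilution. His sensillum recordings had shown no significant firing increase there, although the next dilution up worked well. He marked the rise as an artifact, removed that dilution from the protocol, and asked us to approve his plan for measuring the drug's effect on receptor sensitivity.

Before discarding that dilution, calculate what three dozen axons could reveal together. Use d′ = Δr√N/σ, where N counts the axons, σ is the standard deviation of firing rate over trials, and Δr is an increase allowed by the electrode confidence interval and dose curve. With illustrative values of 1 Hz for Δr and 3 Hz for σ, detectability climbs from 0.33 in one neuron to at most 2 in thirty-six. Even after some loss to shared firing and optical noise, imaging can beat the average of a few sensilla. His recordings therefore cannot show that the rise is false.

He should measure ΔF/F across VA6 as a whole, average each fly's presentations, and check that the rise exceeds solvent and scales with concentration. A projection neuron response would add confidence. These checks matter because direct evidence for the imaging advantage is limited.

The drug experiment also needs spike dose-response curves with and without the blocker. Relieving presynaptic inhibition can increase terminal calcium without making the receptors any more sensitive.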